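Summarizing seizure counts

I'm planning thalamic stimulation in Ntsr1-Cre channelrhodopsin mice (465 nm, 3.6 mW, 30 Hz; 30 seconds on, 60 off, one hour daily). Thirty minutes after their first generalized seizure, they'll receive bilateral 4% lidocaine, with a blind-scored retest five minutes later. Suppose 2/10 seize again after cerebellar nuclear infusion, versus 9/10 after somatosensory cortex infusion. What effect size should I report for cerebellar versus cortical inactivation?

Before attributing the difference to infusion site, I'd consider whether the mice could fail the retest because light-induced heating, tissue damage or postictal refractoriness had left the circuit unable to seize. Pulsed light at 3.6 mW with rest periods should cause only modest warming. More decisively, both groups have the same stimulation protocol, a first seizure and the same waiting period, and nine of ten cortical animals seize again. These effects would have to disable most of one group while sparing nearly all of the other, so they are not a credible explanation.

The other consideration is what the lidocaine reaches. Five minutes is well within its period of action, but it blocks passing fibers as well as local neurons, and a focal infusion may cover the compact cerebellar nuclei more completely than the somatosensory cortex. Spread to the brainstem would need to be substantial in most animals to explain your result, which is unlikely with small, correctly placed infusions. These points limit broader claims, such as the entire cortex being dispensable, but leave your comparison between the two sites intact.

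I'd report the absolute risk difference as the main effect size. Seizures recurred in 20% of mice after cerebellar nuclear lidocaine and 90% after cortical lidocaine, a reduction of 70 percentage points (Newcombe 95% confidence interval, approximately 27 to 87 points). You can add the risk ratio of 0.22 (approximate 95% interval, 0.06 to 0.78), equivalent to a 78% relative reduction, and a two-sided Fisher's exact p of about 0.005. Give the raw counts alongside, and describe the outcome as evoked seizure recurrence five minutes after infusion. This would be a large effect, although ten mice per group leave its exact size fairly uncertain.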